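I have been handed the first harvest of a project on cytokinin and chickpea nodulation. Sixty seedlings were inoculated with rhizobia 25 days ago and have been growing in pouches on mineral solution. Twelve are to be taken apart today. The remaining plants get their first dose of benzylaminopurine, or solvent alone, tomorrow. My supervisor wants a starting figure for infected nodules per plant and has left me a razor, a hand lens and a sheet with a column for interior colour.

I need to decide whether a pink centre means what it normally does on these roots. It can mislead in chickpeas that have spent three or four weeks with added cytokinin, because the hormone can induce pseudonodules that become pink without any rhizobia inside. Those plants have to be scored from infected cells in stained sections.

But dosing starts tomorrow. My twelve plants will never have met the treatment, so it cannot have produced any of their swellings. The razor and lens will do.

I will work through one root system at a time, remove and count the nodules, and slice each across the middle. Pink ones go into the starting figure. Pale, green and rotten ones get their own tallies, as a very young infected nodule may not have coloured yet. Then I will give my supervisor the mean and spread across the twelve plants, with the scoring rule written beside them.

The later harvests of dosed plants will need their own scoring plan. Today's can go ahead as arranged.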